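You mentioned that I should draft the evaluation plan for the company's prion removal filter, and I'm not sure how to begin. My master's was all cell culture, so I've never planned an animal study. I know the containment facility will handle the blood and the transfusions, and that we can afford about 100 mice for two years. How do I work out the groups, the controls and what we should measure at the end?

Start by agreeing what reduction the company needs to demonstrate, then compare the same infected blood before and after filtration in susceptible mice.

I'd provisionally allocate 40 mice to filtered blood, 40 to unfiltered, 10 to uninfected blood and 10 to a positive reference. If claiming benefit beyond leukodepletion, make leukodepleted blood your comparator. Have a statistician check this before ethical review, because blood transmits inefficiently and ageing mice will be lost.

Randomise, blind the assessments and agree humane endpoints with the vet. Measure the proportion infected, using brain and spleen PrP tests, spinal cord immunohistochemistry and histology on every mouse, including early culls and healthy survivors. Record time to illness too. Intravenous vCJD blood can cause deposits confined to the cord, or disease without detectable abnormal PrP, so missing these could overstate protection. Count unexplained neurological signs or lesions as suspected cases, and report efficacy with and without them.

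Observe for as much of the two years as possible, since cases can appear late, and check filter performance in vitro before committing animals.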